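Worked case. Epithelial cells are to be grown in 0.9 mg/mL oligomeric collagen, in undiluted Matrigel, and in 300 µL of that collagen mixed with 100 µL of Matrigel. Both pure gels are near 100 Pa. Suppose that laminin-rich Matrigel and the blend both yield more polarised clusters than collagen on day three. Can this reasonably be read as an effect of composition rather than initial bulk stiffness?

Blending lowers the concentration of each network, and stiffness can fall sharply as a result. To confound the comparison, though, mixing must go far enough to soften the gel. With these materials that happens at 50–75% Matrigel, where blends are weaker than either parent, probably because the collagen is sparse and poorly connected.

Here Matrigel makes up 100 of 400 µL, or 25%. On the limited evidence available, this formulation retains both its modulus and a branched fibril network at that fraction. The ordinary reading is therefore reasonable: report greater polarisation in the Matrigel-containing matrices at comparable starting stiffness.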